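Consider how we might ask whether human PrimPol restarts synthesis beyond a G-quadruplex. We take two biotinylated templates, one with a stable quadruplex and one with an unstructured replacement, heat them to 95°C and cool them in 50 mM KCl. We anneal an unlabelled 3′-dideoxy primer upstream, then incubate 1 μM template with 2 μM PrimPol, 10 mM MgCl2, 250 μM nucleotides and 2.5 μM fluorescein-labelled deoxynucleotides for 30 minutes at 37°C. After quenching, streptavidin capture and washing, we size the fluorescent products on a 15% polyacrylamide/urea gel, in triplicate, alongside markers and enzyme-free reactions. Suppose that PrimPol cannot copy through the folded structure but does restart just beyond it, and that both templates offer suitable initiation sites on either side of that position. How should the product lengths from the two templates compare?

PrimPol can start a strand from scratch on single-stranded DNA and then extend it towards the template's 5′ end. Because the fluorescein enters with the nucleotides, we see only newly made strands, and the length of each is the distance between where synthesis began and where it stopped.

We might wonder whether the annealed primer could give labelled products that we would mistake for new priming. For that to happen it would have to be extended, but it has no 3′ hydroxyl, and PrimPol has no proofreading exonuclease to remove the dideoxy end. The primer therefore stays unlabelled, and it separates from the other strands in the urea gel. It simply covers the same upstream stretch of both templates, so it cannot account for a difference between them.

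On the unstructured template, PrimPol can initiate at sites throughout the exposed region and copy through the replacement sequence. Strands begun near the primer can span most of that region, while those begun further along, or released early, will be shorter. On the quadruplex template, the potassium-stabilised fold divides the same region in two. Strands begun before it stop when they reach it, and the smallest may be lost in the washes. Strands begun just beyond it can grow only as far as the end of the template.

We therefore expect the quadruplex template to give shorter products over a narrower range, including a cluster of restart products up to about the distance from the far edge of the quadruplex to the 5′ end. The unstructured template should give a broader ladder that reaches greater lengths, and the enzyme-free lanes should show no products.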